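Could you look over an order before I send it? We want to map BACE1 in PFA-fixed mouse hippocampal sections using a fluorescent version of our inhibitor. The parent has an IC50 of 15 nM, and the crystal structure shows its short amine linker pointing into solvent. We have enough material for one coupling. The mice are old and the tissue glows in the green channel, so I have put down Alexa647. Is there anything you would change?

I would order Alexa488. A dye is about as big as your inhibitor and becomes part of the ligand, even on an exposed linker. A conjugate of the cyanine Alexa647 can be around a hundredfold weaker than one carrying a sulfonated rhodamine, and can fail in fixed tissue. Low background helps only once the probe binds. Evidence for this ranking is narrow, so measure your conjugate's IC50 beside the parent's, including probe-only wells. Then stain your own fixed sections and confirm that preincubation with about 2 µM unlabeled inhibitor removes the signal.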